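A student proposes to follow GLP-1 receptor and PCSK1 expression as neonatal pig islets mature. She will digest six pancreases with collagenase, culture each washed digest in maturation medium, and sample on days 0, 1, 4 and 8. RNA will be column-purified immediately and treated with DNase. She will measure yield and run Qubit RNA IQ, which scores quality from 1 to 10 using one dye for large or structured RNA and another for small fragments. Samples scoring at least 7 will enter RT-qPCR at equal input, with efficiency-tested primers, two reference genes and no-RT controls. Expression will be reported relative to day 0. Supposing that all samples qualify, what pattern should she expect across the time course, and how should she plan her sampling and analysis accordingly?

Maturation suggests that both transcripts should rise, but every ratio depends on what day 0 contains. From general knowledge of this preparation, fresh digest is mostly exocrine tissue, much of which dies during the first several days. If endocrine cells supply 3% of the RNA initially and 30% by day 8, an endocrine transcript rises tenfold at equal input with no change per cell.

Genomic DNA and unequal primer efficiency could also distort ratios, but the planned controls address both. Degradation is harder to dismiss. Acinar cells are rich in ribonuclease, and washing cannot remove enzyme held inside them. Immediate purification cannot reverse damage incurred during digestion or cell death. RNA should therefore be poorest on days 0 and 1, improving as the exocrine tissue disappears.

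A score of at least 7 might seem to exclude this. However, the dye reports large or structured RNA, and nicked ribosomal RNA can retain plenty of structure. With one break per 300 bases, fragments might still score well, yet only about 70% of 100-base targets and 50% of 200-base targets would remain intact. Oligo-dT priming would lose considerably more. Reference genes cancel this only if their losses match, and two references can agree while deteriorating together. Universal passes would therefore leave open a real risk of damage that tracks culture day.

The likeliest pattern is a low, erratic baseline on days 0 and 1, followed by an apparent rise through days 4 and 8. This is more certain for PCSK1 than for the receptor, whose expression is less confined to endocrine cells. Enrichment very probably contributes, and improving integrity may exaggerate the increase.

She should check the first pancreas's full series by electrophoresis before committing the other five, dropping early time points from quantitative comparison if their ribosomal bands are degraded. She should make day 8 versus day 4, paired within pancreas and read against an endocrine marker such as chromogranin A, her primary comparison, reserving enough tissue for those days. Day 0 then serves only to describe the starting digest.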